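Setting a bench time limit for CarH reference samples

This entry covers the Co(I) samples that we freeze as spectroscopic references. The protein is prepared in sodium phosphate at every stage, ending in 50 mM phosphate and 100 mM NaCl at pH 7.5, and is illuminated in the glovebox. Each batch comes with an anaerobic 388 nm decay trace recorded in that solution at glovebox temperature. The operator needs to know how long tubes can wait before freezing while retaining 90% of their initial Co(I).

1. Keep the existing buffer. Tris speeds the conversion of CarH-bound Co(I) to Co(II) and would call for an exchange, but these batches meet only phosphate.
2. Fit the batch trace to A(t) = A∞ + ΔA·exp(−kt), checking the residuals, because the next step assumes exponential decay.
3. Freeze within −ln(0.9)/k, or about 0.105/k, of ending illumination, since 90% remains at that point.
4. Keep tubes anaerobic, because phosphate gives no protection against air.
5. Record the limit with the buffer, concentration, pH and temperature, since it applies to those conditions.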